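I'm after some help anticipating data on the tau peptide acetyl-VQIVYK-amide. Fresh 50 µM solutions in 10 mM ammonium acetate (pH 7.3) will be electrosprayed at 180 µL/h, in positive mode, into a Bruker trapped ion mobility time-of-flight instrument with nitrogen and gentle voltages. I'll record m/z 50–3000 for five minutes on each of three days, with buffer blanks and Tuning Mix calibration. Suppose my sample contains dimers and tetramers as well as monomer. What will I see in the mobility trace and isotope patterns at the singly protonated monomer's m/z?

The capped peptide has a monoisotopic mass of about 789.47 Da, placing the protonated monomer at m/z 790.48. The doubly protonated dimer and quadruply protonated tetramer share that value. Mobility separates them because charge rises in proportion to subunit number, whereas cross section rises roughly as its two-thirds power. For compact shapes, the dimer and tetramer should have roughly 0.8 and 0.6 to 0.7 times the monomer's inverse mobility.

The instrument could alter this picture, since trapping and transfer can heat weak complexes. Dissociation after mobility separation would put monomer-like isotope patterns at an oligomer's mobility, including that of parents from other m/z values. Gentle voltages should limit this, and erasing the oligomer pattern would require nearly complete dissociation. Altered intensities and some additional fragment features are more likely, so peak areas should not be read as solution proportions.

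The expected result is several mobility peaks at m/z 790.48. The monomer lies at the highest inverse mobility, with isotopes 1.0 apart, followed by the dimer with 0.5 spacing and the tetramer, lowest, with 0.25 spacing. The monomer therefore elutes first in this instrument. The summed spectrum overlays these envelopes, while extracting each mobility peak separates them. The tetramer may be weak here because it can also carry three charges, appearing near m/z 1053.6. Any extra mobility peak with only unit spacing should be checked as a possible fragment before being assigned to a monomer conformer.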